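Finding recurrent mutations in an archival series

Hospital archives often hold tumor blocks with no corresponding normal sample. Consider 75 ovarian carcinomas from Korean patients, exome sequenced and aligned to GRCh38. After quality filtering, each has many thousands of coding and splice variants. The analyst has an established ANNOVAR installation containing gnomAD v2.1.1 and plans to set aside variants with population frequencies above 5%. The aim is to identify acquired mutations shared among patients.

The first decision is which database release to use. An allele carried by most of a population may have no entry in an older one, and it will then resemble a mutation hotspot. In such a pipeline, expect v4.0 exomes to remove something like a quarter more variants than v2.1.1. This figure has a narrow basis, so verify it by annotating one call set twice and computing 100 × (new removed − old removed) / old removed.

Normalize the variants and attach current East Asian frequencies, without filling gaps with zeros. Reject a variant that exceeds 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Korean panel. No single source suffices, including the national one. Screen the shortlist against a second Korean resource.

Errors remain in both directions. Rejected calls may include real mutations, so examine database quality flags and allele numbers, and compare with identically processed Korean normals if available. Retained calls may be inherited, so flag those with allele fractions of 40–60% in most carriers. Only matched normal tissue settles their origin.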